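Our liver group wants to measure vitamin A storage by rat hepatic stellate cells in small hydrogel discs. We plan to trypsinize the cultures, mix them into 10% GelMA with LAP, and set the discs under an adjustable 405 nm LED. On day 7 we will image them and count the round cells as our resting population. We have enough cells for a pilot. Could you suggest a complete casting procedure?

Protect the cells before casting, and confirm that round cells are alive before counting them as resting. Pancreatic stellate cells can die under ordinary LAP curing conditions, most likely from the radicals that set the gel. Preloading with N-acetylcysteine (NAC), a scavenger and glutathione precursor, partly protects them. Its benefit for liver cells is uncertain, so include cells without NAC in your pilot.

1. Make 1 M NAC in water (163 mg/mL), bringing it to pH 7 with sodium hydroxide.
2. Dilute it 1:200 in medium to 5 mM, and incubate the cultures for two hours at 37 °C directly before harvesting. This is the key step, and a stronger dose may work less well.
3. Wash with PBS three times, then trypsinize and pellet. Keep NAC out of the precursor, since antioxidants can interfere with setting.
4. Suspend one million cells per mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP. The familiar 0.1% w/v is ten times this amount.
5. Illuminate without delay. Dose equals irradiance multiplied by time, so 5.5 mW/cm² for 120 seconds delivers 660 mJ/cm². Settle on the least LAP and light that give your required stiffness, and culture in normal medium.
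6. At 24 hours, compare Acta2, Ctgf, Il6 and Lif expression with monolayers to look for unintended activation. Similar levels do not establish quiescence.
7. On day 7, perform live/dead staining and look for connected, star-shaped cells. To quantify survival, digest discs in 3 mg/mL collagenase for 30 minutes and run annexin V/propidium iodide cytometry.

If survival is poor, leave out the gel and compare untreated cells with cells given light only, LAP only, or both. This distinguishes photochemical injury from a matrix problem. Gels softer than about 10–20 kPa, more LAP, or cultures beyond a week will need their own validation.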